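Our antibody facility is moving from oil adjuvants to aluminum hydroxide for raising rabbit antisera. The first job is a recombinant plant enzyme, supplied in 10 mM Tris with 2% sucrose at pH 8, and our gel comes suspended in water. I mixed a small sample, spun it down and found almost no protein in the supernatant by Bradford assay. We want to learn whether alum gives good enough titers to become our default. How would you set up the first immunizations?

Bring the finished suspension to 140 mM NaCl, for example by including 28 µL of sterile 5 M stock in each final milliliter. Your current mixture has an ionic strength of about 5 mM or less. With so little salt, alum can capture the protein and still raise disappointing titers, so you could abandon a serviceable adjuvant because of its buffer. The Bradford result cannot tell you which mixture will immunize better.

Repeat the spin test with salt present, adding a tube without gel so that precipitation is not mistaken for adsorption. Having a quarter of the enzyme unbound is no reason to reject the recipe, whereas having most of it unbound is a warning. Check that native epitopes survive, and prepare every dose with identical timing.

Judge the formulation by serum ELISA after each injection, keeping aluminum constant and, if numbers permit, covering a hundredfold antigen range with an enzyme-only control. The case for salt rests on one protein in mice and may not carry over to rabbits. A group given your unsalted mixture would let you find out.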